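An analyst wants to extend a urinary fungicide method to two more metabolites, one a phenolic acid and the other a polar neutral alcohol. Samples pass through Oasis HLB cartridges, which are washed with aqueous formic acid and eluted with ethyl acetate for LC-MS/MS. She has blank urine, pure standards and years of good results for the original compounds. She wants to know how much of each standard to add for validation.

Whatever is loaded either washes away, stays bound or reaches the vial. Standard added to finished extract all reaches the vial and experiences the same suppression. Therefore, for equal spikes, recovery = 100 × area when spiked before extraction / area when spiked afterwards.

Ethyl acetate may leave some phenolic acids bound to HLB, although that explanation is unproven. She should provisionally expect about 10% for hers, whatever the original compounds do. Bond Elut Plexa may restore it yet lose the neutral. She should therefore determine triplicate recoveries for the full panel on both, choose a sorbent, and only then set spikes.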